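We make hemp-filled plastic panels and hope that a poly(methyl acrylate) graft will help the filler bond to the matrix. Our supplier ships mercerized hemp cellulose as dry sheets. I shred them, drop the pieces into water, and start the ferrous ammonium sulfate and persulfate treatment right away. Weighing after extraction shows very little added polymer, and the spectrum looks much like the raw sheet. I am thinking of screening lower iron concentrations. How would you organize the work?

Screen time in water first. Dried sheets probably have closed pores, and changing the iron will not open them. Unswollen cellulose can graft next to nothing, while equimolar iron and persulfate can work well once it has swollen.

Slowly stir 0.5 g portions in 100 mL of water at room temperature for 24 hours, and compare them in replicate with freshly wetted shreds. Hemp may behave differently from other fibers, so keep lengthening the soak until it brings no further improvement.

React each portion in its soaking water, under a condenser in a hood, where air is acceptable. Give it 10–15 minutes at 40 °C with equimolar initiator salts, trying a few millimolar first. Feed in distilled monomer slowly to 0.24 mol/L and allow two hours at 55–65 °C.

After water washing, 72 hours of acetone Soxhlet extraction and drying, compare 100 × mass gained / original dry mass. Verify stable weight on re-extraction and an increased 1735 cm⁻¹ band. If soaked hemp still disappoints, look at heat, persulfate and reaction time next.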